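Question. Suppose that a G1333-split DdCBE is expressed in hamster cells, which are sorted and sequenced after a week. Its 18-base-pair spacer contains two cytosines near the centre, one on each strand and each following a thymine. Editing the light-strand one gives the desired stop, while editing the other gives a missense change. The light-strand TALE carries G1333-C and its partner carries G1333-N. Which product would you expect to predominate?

Model answer. Two similar substrates on opposite strands are being offered to an enzyme built from unequal parts. Similar sequence context doesn't guarantee similar editing, because the way those parts are anchored gives the enzyme a strand preference. This probably reflects which face of the helix it can reach.

In mouse cells, the favoured central cytosine is on the strand opposite the one recognized by the G1333-C TALE. Here that is the heavy-strand cytosine, so the missense change is the likelier main product, and the intended knockout would be inefficient. For hamster cells this is an extrapolation, and the ratio can't be predicted.

To favour the stop, place G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. Test both orientations and score each cytosine separately. If the rule holds, the balance should shift towards the stop, though some missense editing may remain. Off-target editing across the rest of the mitochondrial genome is a separate problem, for which one should try lowering expression with a 3′ ribozyme, T2A linkage or both, then measure the stop again.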